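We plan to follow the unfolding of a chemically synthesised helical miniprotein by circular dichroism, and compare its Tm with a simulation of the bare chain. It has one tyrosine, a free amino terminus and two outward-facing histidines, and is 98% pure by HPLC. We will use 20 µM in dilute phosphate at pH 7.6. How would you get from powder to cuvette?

Your simulation contains only the chain, whereas your sample contains the chain and whatever clings to it. An HPLC purity figure misses some small companions, and any that bind the folded form preferentially will delay melting.

Histidines and a free amine can coordinate zinc or similar ions from salts and glassware at your pH. You could then find a high Tm and blame the simulation for underestimating it. For a synthetic chain this is only a suspicion, but a paired measurement will test it.

A protein with no intended metal site may still be stabilised by stray metal, so dissolve the powder and divide it. Leave one portion alone. Gently mix the other, and separately your buffer, with Chelex at roughly 50 mg per mL for an hour. Wash and equilibrate the resin first, because it starts out alkaline. Remove it, store the solutions in metal-free plastic, and check pH and concentration. Melt each portion three times at the same ramp rate. Suspect metal if the treated Tm is clearly lower, and use the treated value for comparison with your simulation.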